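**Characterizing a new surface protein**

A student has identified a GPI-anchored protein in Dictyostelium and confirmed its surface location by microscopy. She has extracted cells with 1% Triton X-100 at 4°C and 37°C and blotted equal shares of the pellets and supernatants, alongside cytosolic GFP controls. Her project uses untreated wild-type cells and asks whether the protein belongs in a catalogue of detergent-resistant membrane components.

Check that the protein pellets at 4°C and dissolves at 37°C, with cytosolic GFP soluble in both. If so, enter it in the catalogue. Insolubility that persists in the warm would suggest aggregation or cytoskeletal binding.

An intermediate temperature becomes necessary when comparing strength of association between strains or treatments, because strong and weak association can look alike at both extremes. This student is classifying one protein under one condition, so there is no difference for the extremes to conceal. The standard pair of temperatures answers her question.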